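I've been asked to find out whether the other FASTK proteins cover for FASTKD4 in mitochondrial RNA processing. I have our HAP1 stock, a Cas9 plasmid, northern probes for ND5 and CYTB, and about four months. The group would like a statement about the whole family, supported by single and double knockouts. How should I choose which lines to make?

My first impulse is to list the five relatives and start pairing them. But that list comes from the genome, and I'd be treating it as an inventory of these cells. A backup can only be seen working where it is present. If one is missing from the outset, every deletion leaves a larger gap than its label says, and neither extra clones nor rescue will tell me, since all inherit the same gap.

FASTKD2 is the candidate here. Some HAP1 stocks don't detectably express it, though laboratories differ and ours may be fine. Without it, my FASTKD4 single would lack two members, and adding a FASTKD2 knockout would do nothing. If their functions overlap, I'd underestimate compensation, by an unknown amount.

So I'll choose the lines after running RT-PCR and immunoblots for all six members in our stock. I need expressing controls, including 143B for FASTKD2, and both whole lysate and enriched mitochondria, with a mitochondrial loading control.

If FASTKD2 is missing, I'll report that and limit my claims to the expressed members. To go further, I'll restore it in both parental and FASTKD4 knockout cells, where a smaller knockout effect would support compensation. Either way, I'll reblot the family in every clone, looking for relatives that have risen or fallen, and check that rescue returns them to parental levels.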